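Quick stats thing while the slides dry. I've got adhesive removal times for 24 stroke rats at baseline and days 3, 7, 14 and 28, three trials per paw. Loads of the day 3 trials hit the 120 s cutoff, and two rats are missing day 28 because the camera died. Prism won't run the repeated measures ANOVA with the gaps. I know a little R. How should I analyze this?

Use a mixed model on log time, treating the 120 s trials as right-censored. It keeps the two incomplete rats, whose camera-related gaps shouldn't bias anything. Prism's mixed model handles gaps too, but treats timeouts as exactly 120 s, understating the day 3 deficit.

1. Make one row per trial, with rat, group, day (as a factor), paw and time. Add cens, coded 1 for timeouts and 0 otherwise, and omit the missing trials.
2. For the affected paw after stroke, add each rat's mean log baseline as base. In brms, fit `brm(time | cens(cens) ~ group * day + base + (1 | rat) + (1 | rat:day), family = lognormal(), data = d)`. The random effects stop trials counting as independent animals. Drop group if there's only one.
3. Check that Rhat is below 1.01, then use emmeans for your planned contrasts, exponentiated to give time ratios with 95% credible intervals. Analyze the other paw separately.
4. Plot individual rats and the percentage of timeouts each day. If nearly all day 3 trials timed out, report that percentage and model day 7 onward, since day 3 can barely separate groups.

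If brms won't install, use Prism's mixed model with Geisser-Greenhouse correction on each rat's mean log time, describing day 3 separately, provided later timeouts are rare.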